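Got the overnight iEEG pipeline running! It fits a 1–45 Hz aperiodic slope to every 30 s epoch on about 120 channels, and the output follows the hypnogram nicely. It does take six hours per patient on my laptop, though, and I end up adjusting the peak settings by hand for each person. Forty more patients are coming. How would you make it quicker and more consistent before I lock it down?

I'd freeze one set of peak settings for everyone and parallelize across channels. Eight hours gives about 115,000 fits, so you're spending roughly 0.2 seconds on each. Profile ten minutes of data first to confirm that fitting, rather than loading, dominates.

Compute Welch spectra once, using 4 s windows with 50% overlap, and cache them. Then run one worker per physical core, with each limited to one numerical library thread so they don't compete.

Assuming you use specparam, start with peak widths of 1–8 Hz, at most four peaks, a minimum height of 0.15 and a threshold of 2. Capping peaks often saves considerable time because fitting noise is slow. Tune on a few hundred spectra spanning patients, stages and regions, judging by residuals, since tuning to the hypnogram would bias stage comparisons.

If the spectra consistently bend, choose a knee model for everyone now, so spurious peaks don't absorb the bend. Its exponent may barely differ among N2, N3 and REM, because much of your slope's tracking probably comes from the knee moving. Use knee frequency as that model's main stage measure, and save both exponents.

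Then test on two or three untouched patients, and replace hand adjustment with automatic flags for high fit error or knees outside 1–45 Hz, tracking rejections by stage. Pin the software versions with your settings.

If it's still slow, send one patient per job to a cluster. If you only need stage comparisons, fitting stage-averaged spectra cuts the work to about 600 fits per patient.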